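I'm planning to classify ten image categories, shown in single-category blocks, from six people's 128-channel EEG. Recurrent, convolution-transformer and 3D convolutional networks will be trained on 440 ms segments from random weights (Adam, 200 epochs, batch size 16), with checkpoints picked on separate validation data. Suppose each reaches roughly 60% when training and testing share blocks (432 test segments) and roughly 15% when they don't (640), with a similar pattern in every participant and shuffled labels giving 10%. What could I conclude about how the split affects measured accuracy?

When a category is shown in one continuous block, its segments share more than the category. They also share that period's electrode drift, alertness and muscle tension. If training and test segments come from the same block, a network can get the label right by recognising the recording period. Holding out whole blocks removes that shortcut, so a large drop is what you would expect.

Could the drop instead come from lucky and unlucky starting weights? For networks like these, retraining usually moves accuracy by roughly a few percentage points, whereas your gap is 45. An occasional run can fail badly, but such failures would have to land on the separate-block split for all three architectures and all six people while sparing the shared-block split. Random initialisation has no reason to line up that way. It could reorder two networks that finish close together, but it cannot plausibly explain this pattern.

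The test sets are also large enough for this comparison. Treating segments as independent gives rough standard errors of 2.4 points at 60% and 1.4 points at 15%. Correlation within blocks makes the true uncertainty larger, but even doubling those figures leaves the gap obvious. The shuffled-label result confirms that the pipeline returns chance when labels carry no information.

You could conclude that sharing blocks between training and testing greatly inflates measured accuracy in this design, by about 45 points or fourfold, consistently across the participants and architectures tested. Most of the 60% depends on block-specific information that does not carry over to new blocks. Report the roughly 15%, against 10% chance, as your estimate of how well these models classify categories in unseen blocks.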